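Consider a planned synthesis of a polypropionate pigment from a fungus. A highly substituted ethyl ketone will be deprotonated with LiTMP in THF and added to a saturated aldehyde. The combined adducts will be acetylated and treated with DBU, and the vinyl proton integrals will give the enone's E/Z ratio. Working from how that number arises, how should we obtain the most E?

Enolize at −78 °C, warming only to −50 °C internally. The integrals report the outcome of all three reactions. If elimination erased the material's history, the ratio would be independent of enolization temperature. Yet with such ketones, enolization above −30 °C gives roughly 3:1 E/Z, while the cold schedule gives excellent E selectivity. It follows that elimination does not erase that history. Examples are few and the mechanism is unknown, so take small cold and warm enolizations through to the enone and compare crude spectra. If warming adds Z, keep every batch cold.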